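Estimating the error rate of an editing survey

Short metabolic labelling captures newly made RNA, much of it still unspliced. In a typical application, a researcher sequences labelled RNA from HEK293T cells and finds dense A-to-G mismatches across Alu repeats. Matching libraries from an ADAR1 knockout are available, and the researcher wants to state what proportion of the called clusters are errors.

An error estimate requires cells lacking both ADAR1 and ADAR2. In intron-rich RNA, ADAR2 by itself may uphold nearly half of clustered editing, so counting ADAR1 knockout survivors inflates the error rate. Measure E = G/(A+G) over the same well-covered regions in wild-type and double knockout cells. Clusters with 1 − E(double)/E(wild type) ≥ 0.85 are genuine, unchanged clusters are errors, and the others remain uncertain. Reserve the single knockout for measuring reliance on ADAR1. Because reports of residual editing conflict, establish its extent locally by comparing the two knockouts.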